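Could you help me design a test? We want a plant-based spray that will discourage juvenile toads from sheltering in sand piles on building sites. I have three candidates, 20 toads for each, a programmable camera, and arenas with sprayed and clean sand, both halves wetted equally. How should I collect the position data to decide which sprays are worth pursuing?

Most people would worry that toads simply pick the damper side, but your equal wetting covers that. I'd think harder about rejecting candidates at a cutoff, because anything that works more slowly than the cutoff allows is scored as useless. Bacteria resistant to sulfonamides grow so slowly on the drug that plates read at the customary two days suggest no resistance.

Your equivalent of a late colony is a toad that has yet to settle. With pesticides, an hour can show roughly 50% occupancy where a day shows clear avoidance. I suspect that your sprays could be wrongly discarded that way.

Put your effort into duration, which counts for much more than frequency. Record for 24 hours, with infrared overnight, taking a frame every 15 minutes. Plot hourly and cumulative occupancy, and continue if the estimate hasn't steadied. Don't drop a spray on a first-hour null, however narrow its confidence interval.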